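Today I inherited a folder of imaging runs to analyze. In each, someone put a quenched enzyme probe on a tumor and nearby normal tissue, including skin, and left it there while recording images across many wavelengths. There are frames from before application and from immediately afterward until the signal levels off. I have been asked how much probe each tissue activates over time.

Ordinarily I would fit one dye spectrum and subtract frame one, but intact probe glows too, and its contribution changes as it pools, drains or is consumed. Its spectrum may be different enough to track separately.

I will therefore define "intact" from just-treated skin and "activated" from peak tumor, removing each spot's autofluorescence. Both go into a nonnegative fit with tissue and stage, and only the activated weight counts toward my answer. I cannot assume every probe shifts, so I will first compare the normalized shapes against my replicate scatter.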